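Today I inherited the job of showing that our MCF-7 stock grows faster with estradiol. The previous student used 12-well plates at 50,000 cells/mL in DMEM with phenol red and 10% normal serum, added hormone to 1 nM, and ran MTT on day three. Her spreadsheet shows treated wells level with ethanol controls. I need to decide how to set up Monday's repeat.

Medium that breast cancer cells have lived in suppresses their growth response to estradiol. Her flat numbers therefore need not mean that serum estrogen had saturated the receptor. I need to get the old medium out, which more hormone, repeat doses or topping up cannot achieve. I will seed 10,000 cells/mL, allow overnight attachment, and replace all the medium with fresh medium containing estradiol or vehicle, then repeat daily. The evidence is from one laboratory, so I will keep unchanged wells, with their own controls, to measure the benefit.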